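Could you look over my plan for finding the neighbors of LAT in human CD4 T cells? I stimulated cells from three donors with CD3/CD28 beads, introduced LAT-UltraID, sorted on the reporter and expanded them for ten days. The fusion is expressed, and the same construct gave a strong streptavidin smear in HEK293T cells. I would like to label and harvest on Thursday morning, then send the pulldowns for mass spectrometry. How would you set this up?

Most people would reuse the HEK293T recipe of 50 µM biotin for 10 minutes. In expanded donor T cells, that can produce no visible labeling even from a good construct. Begin on Wednesday evening instead, and give them 500 µM for 16 hours at 37°C.

Leave the cells in their usual biotin-containing medium beforehand, since starving them of it can provoke stress and inflammatory responses. Use an aqueous stock, as a 50 mM DMSO stock would leave them in 1% solvent overnight.

Treat Thursday as a pilot. Cross 50 and 500 µM with 2 and 16 hours, and include untransduced cells and GFP-UltraID, all equally activated and each with a no-addition sample. Wash well, lyse and blot with streptavidin.

The overnight recipe has little testing behind it, so let your blot decide. Take the mildest condition in which LAT-UltraID clearly exceeds its no-addition lane and looks different from the GFP fusion. If viability, CD69 and cytokine output hold steady, scale that condition up for mass spectrometry.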